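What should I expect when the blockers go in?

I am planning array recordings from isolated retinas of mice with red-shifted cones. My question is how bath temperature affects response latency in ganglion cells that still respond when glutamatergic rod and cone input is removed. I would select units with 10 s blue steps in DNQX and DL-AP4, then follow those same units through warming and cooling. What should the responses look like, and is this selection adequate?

Expect the fast rod- and cone-driven responses to disappear. A small minority of units should keep responding, typically with a slow rise in firing that can continue after the light goes off. Those are the cells you want.

The selection becomes a problem when someone treats it as a complete ipRGC count. In red-cone retinas it can leave out a majority of putative ipRGCs, which a drug-free test with cone-matched spectra can reveal. Reports from different labs are mixed, so anyone needing that coverage should try both tests on their own rig.

Your question, though, defines the cells by their response without glutamatergic input, and each unit serves as its own control. A unit found only before the drugs would have no latency for you to measure in them.

Use 80 µM DNQX with 130 µM DL-AP4, leave 90 s between steps, and hold the intensity constant across temperatures. Describe your sample as units responsive under blockade, and go ahead as planned.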